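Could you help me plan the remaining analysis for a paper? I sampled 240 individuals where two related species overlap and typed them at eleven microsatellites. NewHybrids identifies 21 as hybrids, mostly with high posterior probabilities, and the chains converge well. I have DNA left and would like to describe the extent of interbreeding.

First establish that there is any. With so few markers, coincidentally shared allele lengths can make around a tenth of pure individuals look hybrid, which would cover all 21. Convergence and high posteriors offer no guarantee against this.

1. Assemble pure references for each species, both close to the overlap and remote from it.
2. Use them to simulate parentals, F1s, F2s and backcrosses, then run your unchanged analysis. This matters most, because error rates differ among panels.
3. Multiply the proportion of simulated parentals called hybrids by 240. If 21 lies within that expectation's uncertainty, you have not demonstrated hybridization.
4. Check each candidate in Structure with K = 2. It can miss real hybrids, so unsupported calls stay unresolved.
5. Repeat on subsets, and with and without references. Be suspicious of any assignment that moves.
6. Spend the remaining DNA on thousands of SNPs for candidates and references. Recent hybrids should be admixed and intermediate on the principal component separating the species.

Meanwhile, write "putative hybrids" and make no claims about fertility or incomplete isolation.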